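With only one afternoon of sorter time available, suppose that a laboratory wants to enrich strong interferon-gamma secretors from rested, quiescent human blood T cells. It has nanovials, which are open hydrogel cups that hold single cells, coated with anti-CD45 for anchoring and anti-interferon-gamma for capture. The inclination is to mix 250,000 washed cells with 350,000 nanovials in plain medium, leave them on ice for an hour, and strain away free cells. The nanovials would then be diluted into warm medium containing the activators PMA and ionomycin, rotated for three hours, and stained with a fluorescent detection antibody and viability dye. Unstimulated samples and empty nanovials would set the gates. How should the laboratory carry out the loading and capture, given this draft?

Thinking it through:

Mixing 250,000 cells with 350,000 nanovials gives about 0.7 cells per cup. If every cell loaded at random, roughly 49 percent of cups would be empty, 35 percent would hold one cell and 16 percent would hold more. That is a pessimistic figure for multiples, because many cells never enter a cavity and are strained away. At one-third loading efficiency, only about a tenth of occupied cups would hold several cells. Those would carry along some weak secretors, which is tolerable for enrichment.

Next I wonder whether cytokine could contaminate the cups while everything is crowded together. That would require secretion during loading, but these cells are quiescent, washed and on ice, where vesicle traffic essentially stops. Antibody binding to the abundant CD45 still works in the cold. Substantial interferon-gamma output needs activation and new synthesis, so it begins only after the cells are anchored and diluted.

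Sharing during the warm incubation is more plausible, since the cups are open. Suppose 20,000 loaded cells secrete and half their output escapes. Even if all of that were recaptured, rotation would spread it across 350,000 cups, giving each about 3 percent of an average secretor's output, against the 50 percent retained at home. That is more than a tenfold margin, and strong secretors would stand further clear. Empty cups in the stimulated sample would reveal this background directly.

Timing also looks comfortable. PMA and ionomycin bypass the receptor and induce interferon-gamma in memory and effector cells within a couple of hours, so three hours should give signal while limiting saturation. Sorting 350,000 cups at a few hundred per second takes around half an hour, which fits easily into the afternoon.

I am fairly confident that the laboratory should carry out the loading and capture as drafted: load cold in plain medium, strain, dilute into warm activators, rotate for three hours, then stain and sort the brightest viable events using the planned gates.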